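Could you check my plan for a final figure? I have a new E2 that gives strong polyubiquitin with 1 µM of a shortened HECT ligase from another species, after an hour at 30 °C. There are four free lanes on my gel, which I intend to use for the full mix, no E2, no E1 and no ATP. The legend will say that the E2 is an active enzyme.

Give your no-ATP lane to a folded E2 mutant with alanine replacing the catalytic cysteine, matched in concentration. A shortened HECT ligase may respond even to an E2 that cannot carry ubiquitin, and every dropout would still look perfect. Evidence for this is sparse, so let that lane test your system. Also incubate each E2 with just E1, ubiquitin and magnesium-ATP, and look for a reduction-sensitive ubiquitin adduct. Claim transfer if the wild type forms one and the mutant gives neither adduct nor smear. Until then, write that conjugation requires the E2 preparation.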